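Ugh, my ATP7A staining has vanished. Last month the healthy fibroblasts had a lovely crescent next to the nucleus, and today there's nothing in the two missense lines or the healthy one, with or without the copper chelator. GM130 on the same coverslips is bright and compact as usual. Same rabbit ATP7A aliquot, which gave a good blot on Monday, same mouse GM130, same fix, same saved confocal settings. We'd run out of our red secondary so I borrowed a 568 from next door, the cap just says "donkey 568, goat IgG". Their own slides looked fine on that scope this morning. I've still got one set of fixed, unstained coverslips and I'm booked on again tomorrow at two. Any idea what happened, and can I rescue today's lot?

The borrowed secondary is almost certainly donkey anti-goat, which won't recognise your rabbit primary. Check the full label with next door. Today's lot is probably rescuable, as the ATP7A antibody should still be bound.

- Get an anti-rabbit 568, 555 or 594, preferably raised in donkey, since leftover anti-goat could bind a goat secondary.
- Soak the coverslips off in PBS, peeling away any varnish first. Hard-set mountant takes longer.
- Wash, reblock in BSA, add secondary at 1:500 for an hour, wash and remount.

Try a healthy coverslip today. If the crescent returns, do the rest. If it's weak, repeat the primary overnight, and stain your spare set alongside in time for two o'clock. If your GM130 secondary is goat-raised, the anti-goat may have bound it, so trust the spares for colocalisation.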